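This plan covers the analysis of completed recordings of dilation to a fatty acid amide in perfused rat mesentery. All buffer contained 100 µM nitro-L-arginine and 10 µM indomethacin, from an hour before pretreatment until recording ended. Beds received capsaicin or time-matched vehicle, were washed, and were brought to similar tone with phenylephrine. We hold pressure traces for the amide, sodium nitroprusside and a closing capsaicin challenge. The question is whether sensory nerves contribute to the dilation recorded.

We will compare the two groups directly. That comparison can mislead when endothelial nitric oxide (NO) contributes to dilation, because calcitonin gene-related peptide released by capsaicin can suppress NO production while prostanoids conceal the deficit. Here, NO synthase and cyclooxygenase were inhibited in both groups throughout. Capsaicin therefore had no NO response to remove, and no additional endothelial experiment is required.

We will first confirm that the closing challenge dilated vehicle beds but not pretreated beds, and that nitroprusside responses were comparable. For each bed, percentage relaxation will equal 100 times the pressure fall after the amide, divided by the pressure rise after phenylephrine. The effect estimate will be the vehicle mean minus the capsaicin mean, with a 95% Welch confidence interval and the rat as the experimental unit.

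A clear reduction after capsaicin will be reported as support for a sensory nerve component under these recording conditions.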